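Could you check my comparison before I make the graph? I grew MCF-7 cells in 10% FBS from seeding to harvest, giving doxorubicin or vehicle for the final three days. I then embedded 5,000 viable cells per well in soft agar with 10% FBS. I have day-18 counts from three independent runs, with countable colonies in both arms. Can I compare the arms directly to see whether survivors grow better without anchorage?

Agar colonies arise from cells that carry their recent culture history into the gel. Days in reduced serum can leave untreated cells forming few colonies despite full-serum agar, inflating a drug's apparent effect. Your cells stayed in 10% FBS throughout, so your vehicle arm already supplies a matched, full-serum baseline.

Go ahead with the direct comparison. Divide each well's count by 5,000, average the wells within each arm, and subtract vehicle from doxorubicin for each run. Graph those three differences with their mean and confidence interval. You need no additional arm.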